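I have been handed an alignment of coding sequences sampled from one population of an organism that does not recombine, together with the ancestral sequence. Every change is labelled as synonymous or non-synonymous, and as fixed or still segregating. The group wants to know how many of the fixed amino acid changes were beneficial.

I will subtract the non-adaptive expectation from the fixed differences: a = kA − kS × PA/(PS + 1). Here k counts fixations, P counts polymorphisms, and A and S mark non-synonymous and synonymous changes.

My real decision is which polymorphisms to count. Derived frequencies of 15–75% feel safe, but without recombination, sweeps carry weakly deleterious mutations to fixation. The evidence sits above 75%, and discarding it tends to make those passengers look adaptive.

So I will first compute R = PA/(PS + 1) for low (below 15%), medium (15–75%) and high (above 75%, unfixed) variants. I also need W, each class's mean of i times the number of variants with i carriers, zeros included.

- D1 = R(low) − R(medium).
- D2 = WA(medium) − WA(high).
- D3 = 2WA(high) − WA(medium) − WS(high) × R(all).

I will bootstrap whole sequences for intervals. Clearly positive D1, with a positive 15–75% estimate, suggests hitchhiking, so I would keep everything unfixed from 15% upward. Near-zero D1, negative D2 and positive D3 indicate competing beneficial mutations, favouring 15–75%. Strongly negative D2 with D3 at or below zero indicates background selection regardless of D1. Both windows could then underestimate heavily, and I would consider asymptotic McDonald–Kreitman extrapolation.

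My report will show both windows and their counts.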